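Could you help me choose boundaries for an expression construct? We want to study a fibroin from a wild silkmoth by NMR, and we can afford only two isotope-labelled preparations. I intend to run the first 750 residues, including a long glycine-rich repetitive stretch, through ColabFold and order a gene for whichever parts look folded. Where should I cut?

Most people would trim whatever looks like coil, but that could discard repeats that were merely unaligned. In Bombyx mori fibroin, the default MMseqs2 search yields coil, while Jackhmmer finds hundreds of times more sequences and yields a reproducible, low-confidence fold. Check whether your protein behaves similarly by running this fragment through both searches with identical prediction settings, then comparing per-residue depth and pLDDT. Deeper coverage does not prove a fold correct. Keep poorly covered repeats in your design, and if a fold recurs with Jackhmmer, express that domain whole so NMR can test it.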